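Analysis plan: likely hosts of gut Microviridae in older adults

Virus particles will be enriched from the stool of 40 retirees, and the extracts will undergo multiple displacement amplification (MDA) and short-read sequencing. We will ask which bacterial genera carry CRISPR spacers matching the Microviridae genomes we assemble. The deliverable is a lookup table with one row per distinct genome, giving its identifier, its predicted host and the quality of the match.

We considered whether amplification could affect the conclusions. It matters when read shares stand in for abundance, because enriched stool can yield close to nine-tenths Microviridae reads under MDA and under sequence-independent single-primer amplification alike. That similarity is based on very few people and is not seen by all laboratories, so an abundance analysis would call for local qPCR checks on extracts and their amplified products.

Our table depends only on sequence matches. Once a genome is accurately assembled, extra copies do not change which spacers match it. We therefore need no abundance validation, and MDA suits the task because it tends to recover more complete circular genomes.

Reads will be trimmed and assembled separately for each donor. Complete Microviridae genomes will be verified by read mapping, screened against extraction blanks and dereplicated. We will search both strands against a gut bacterial spacer database, allowing at most one mismatch over the full spacer. Genomes without a match will be listed as unassigned. All 40 extracts will proceed through MDA alone.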